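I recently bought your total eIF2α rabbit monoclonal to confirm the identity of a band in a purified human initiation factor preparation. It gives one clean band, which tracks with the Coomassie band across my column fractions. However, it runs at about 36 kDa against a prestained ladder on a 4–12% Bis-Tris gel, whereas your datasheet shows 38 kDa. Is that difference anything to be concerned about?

No, that difference is nothing to worry about. Human eIF2α has a calculated mass of about 36 kDa, so your band is where it should be. Apparent sizes commonly shift by a few kDa between gel systems, and prestained markers themselves migrate differently in Tris-glycine, MOPS and MES buffers. When you report the size, use the ladder manufacturer's values for your running buffer.

A single clean band that tracks with the Coomassie band across your fractions is good evidence of identity, so you can carry on with the preparation. If you are purifying the intact eIF2 complex, you should also see the beta and gamma subunits co-eluting at around 50 kDa, where they can run close together.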